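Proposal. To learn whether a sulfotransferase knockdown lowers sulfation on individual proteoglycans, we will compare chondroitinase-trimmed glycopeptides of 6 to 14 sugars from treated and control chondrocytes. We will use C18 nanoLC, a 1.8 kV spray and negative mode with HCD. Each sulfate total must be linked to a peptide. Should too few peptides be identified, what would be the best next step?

Review. The design accepts a weak readout of one property in order to preserve another. That bargain is worthwhile only if the alternative really destroys the second property before it is recorded. Groups that detach during hard activation often outlast softer treatment, probably because it excites them less.

Negative mode sequences peptides poorly, and it is presumably here to preserve sulfate. Longer gradients or more cells would leave that weakness in place, and you might abandon the comparison with many masses still unassigned.

Move to positive mode alone, preferably from the outset. Extensive sulfate loss happens in HCD, while loss in a gentle source appears limited. The same run can thus identify the peptide by fragmentation and give its total sulfates by intact mass. Acquire MS1 at 120,000 resolution and HCD at 30% and 40%, and compare precursor sulfate counts for the same peptide and chain length.

Source loss could imitate your knockdown, and has been assessed on only one setup. Keep source settings constant, and check that any control decorin carries roughly one sulfate per GalNAc near the linker. If it falls well short, soften the source and treat those counts as minimums.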